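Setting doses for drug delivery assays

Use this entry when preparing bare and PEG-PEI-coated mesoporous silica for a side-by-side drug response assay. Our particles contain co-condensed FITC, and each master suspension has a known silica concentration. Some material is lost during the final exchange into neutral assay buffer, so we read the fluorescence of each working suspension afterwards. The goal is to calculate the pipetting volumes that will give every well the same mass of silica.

Each reading is the product of particle concentration and the light emitted per unit mass. PEG-PEI can lower the second quantity about 5- to 20-fold, even though its positive charge suggests an increase. Matching raw fluorescence could therefore overdose the coated wells many times over and make that carrier look more potent.

1. Process a bare control through the coating incubation and washes without polymer. Save both sets of supernatants and check them for dye, because handling can remove label.
2. Read this control and the coated master at equal silica concentration and the same gain. Record R = (coated − blank)/(bare − blank). Allow for 20-fold dimming with spheres near 50 nm, but measure every formulation, because the expected range is poorly established.
3. Make standards from each master in assay buffer. Never share a curve, since dye content per milligram may differ after coating.
4. Adjust standards, blanks and aliquots of the working suspensions to 1 M NaOH, then rock overnight. Wear gloves and eye protection. Together with step 3, this is what makes the doses comparable, because it dissolves the silica and gives all the dye the same alkaline surroundings.
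5. Read the digests in one run at about 490 nm excitation and 520 nm emission. Use concentration = (signal − blank)/slope with the appropriate curve. Plot standards by their concentrations before NaOH addition, so that identical dilutions cancel.
6. Repeat the R calculation on digested material. A return towards 1 suggests environmental dimming, and a continuing gap suggests dye loss.
7. Calculate dosing volume as target silica mass divided by measured concentration. Check a particle-free supernatant too, because free dye would inflate that concentration.

Do not use R later to turn cell images into uptake ratios. Intracellular pH alters fluorescein brightness again.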